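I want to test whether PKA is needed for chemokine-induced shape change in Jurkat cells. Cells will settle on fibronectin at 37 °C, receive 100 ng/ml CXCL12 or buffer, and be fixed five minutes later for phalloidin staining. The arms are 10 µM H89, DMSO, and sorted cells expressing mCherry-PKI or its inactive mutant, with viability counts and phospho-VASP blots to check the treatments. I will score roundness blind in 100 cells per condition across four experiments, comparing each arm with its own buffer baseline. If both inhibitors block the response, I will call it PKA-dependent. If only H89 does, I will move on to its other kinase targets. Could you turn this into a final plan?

Your design already handles most of what could mimic a blocked response. Dying cells round up, but you count viability. Sorting and expression could change spreading, but the inactive mutant shares both. H89 may alter resting shape, and its own buffer baseline will show whether there was still room to respond. Because H89 and PKI inhibit by different mechanisms, their agreement would be good evidence for PKA dependence.

The weaker branch is the one where only H89 works. An off-target explanation is quite plausible, since 10 µM H89 can inhibit ROCK, which helps lymphocytes polarize. However, you would see the same pattern if PKI left enough PKA active to do the job, and mCherry fluorescence does not establish full inhibition. Your phospho-VASP blot is the right check, provided the control has a strong signal to lose. I am not sure that buffer or five minutes of CXCL12 will supply one. With faint bands, partial and nearly complete inhibition look alike, and you risk pursuing other kinases when PKA was responsible. Driving PKA hard in the blot samples would separate those cases for the cost of a few lanes.

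Run the four arms as proposed, pretreating with H89 or matched DMSO for 30 minutes and keeping them present. Settle the cells on fibronectin at 37 °C, add 100 ng/ml CXCL12 or buffer, fix at five minutes, stain and score 100 cells per condition blind, using the four experiments as your replicates. For the blots, also give an aliquot from each arm 25 µM forskolin for ten minutes and probe VASP Ser157. Call the response PKA-dependent if both inhibitors block it while their controls respond. If only H89 does, move to its other targets provided PKI suppressed the forskolin signal at least as fully as H89 did; otherwise, PKA remains a candidate.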